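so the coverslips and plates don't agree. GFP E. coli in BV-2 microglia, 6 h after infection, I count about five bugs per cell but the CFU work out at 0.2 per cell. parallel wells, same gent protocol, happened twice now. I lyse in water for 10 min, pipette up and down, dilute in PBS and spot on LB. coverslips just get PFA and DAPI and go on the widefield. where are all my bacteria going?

Most are probably dead. BV-2 cells kill nonpathogenic E. coli well, and GFP outlasts viability. Check these in one run:

1. To test killing, plate and image straight after the gentamicin pulse and at 6 h. Falling CFU with steadier GFP counts supports it. If gentamicin stays on throughout, pinocytosed drug may do some of that killing, so include wells washed into antibiotic-free medium after the pulse, plating their supernatants for regrowth.
2. Some may be gentamicin-killed bacteria stuck outside, which widefield can't distinguish. Stain with anti-E. coli antibody without permeabilising and exclude those.
3. Water may leave cells intact or bacteria clumped. Compare 0.1% Triton X-100 for 10 minutes, vortex well, and inspect the wells afterwards.

Also divide CFU by the cells remaining after washing, since BV-2 detach easily. If the gap is still unexplained, use an inducible fluorescent reporter switched on at 6 h to see which bacteria remain active.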